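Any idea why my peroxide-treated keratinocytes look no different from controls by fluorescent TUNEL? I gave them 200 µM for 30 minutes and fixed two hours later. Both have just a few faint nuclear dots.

Most likely the damage was repaired before you fixed. Peroxide mainly causes single-strand breaks, most of which are rejoined within 30 to 60 minutes, and two hours is generally too early for apoptotic fragmentation. Treat for 10 to 15 minutes on ice and fix immediately, with 30-minute and two-hour recovery samples for comparison.

The assay may also be too insensitive. Standard TUNEL is designed for massive fragmentation, and many peroxide breaks have blocked 3′ ends that TdT can't extend. Endonuclease IV before labelling cleans these up, and BrdUTP with antibody detection usually gives more signal than a dye-coupled nucleotide.

It's also possible that the cells saw little peroxide, because pyruvate in the medium and dense cultures both consume it quickly. Dilute fresh stock into PBS just before use and try 200 µM, 500 µM and 1 mM.

To tell these apart in one run, add DNase I and no-TdT coverslips, and stain a spare, immediately fixed one for poly(ADP-ribose) after 10 minutes of treatment at 37 °C. Weak DNase signal means a labelling problem, absent poly(ADP-ribose) suggests poor exposure, and dots without TdT are background.

If the controls work but TUNEL stays flat, use an alkaline comet assay, which suits peroxide damage much better. If you were after apoptosis, look at 16 to 24 hours instead.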